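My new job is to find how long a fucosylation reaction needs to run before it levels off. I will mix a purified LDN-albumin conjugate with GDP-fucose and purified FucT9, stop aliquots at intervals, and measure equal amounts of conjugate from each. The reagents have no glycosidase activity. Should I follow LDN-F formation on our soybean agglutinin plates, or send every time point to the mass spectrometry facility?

I would distrust a fading lectin signal if these glycans were being built in Nicotiana benthamiana, where a construct can yield fucosylated branches lacking GalNAc. The lectin cannot tell those from LDN-F. My acceptor, however, starts with its GalNAc in place, and nothing in this purified mixture can remove it. With loading matched, lost binding means fucosylation.

I'll use the plates, include a control without enzyme, and keep the readings within the assay's responsive range. The earliest time at which the signal stops falling will be my incubation time.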